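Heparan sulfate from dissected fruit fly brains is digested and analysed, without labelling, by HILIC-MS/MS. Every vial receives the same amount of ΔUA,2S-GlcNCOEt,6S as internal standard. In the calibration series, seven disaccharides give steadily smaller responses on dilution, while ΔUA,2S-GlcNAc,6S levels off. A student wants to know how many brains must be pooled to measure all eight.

**1. Why is poor ionisation an unlikely explanation?**

A weakly ionising compound would keep fading into the noise. A plateau suggests a constant contribution, and the internal standard is never diluted. It differs from this analyte by only one CH₂, and its background can raise the amount needed roughly tenfold. Evidence for that size is limited, so the student must measure it locally.

**2. How can the student identify the source?**

She should inject solvent, then replicate blanks containing only internal standard at several concentrations, before any strong calibrants. Signal in the analyte's transitions that grows with the spike comes from the spike. Retention and fragment ratios matching authentic analyte suggest an impurity, which higher resolution cannot remove.

**3. What should determine the pool size?**

She should first adopt the smallest spike giving precise areas, or a cleaner lot, and recalibrate. The quantification limit is about 10s/slope, where s is the standard deviation of the analyte-to-standard area ratio in spiked blanks. After confirming it with low standards, she should pool enough brains to exceed it.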